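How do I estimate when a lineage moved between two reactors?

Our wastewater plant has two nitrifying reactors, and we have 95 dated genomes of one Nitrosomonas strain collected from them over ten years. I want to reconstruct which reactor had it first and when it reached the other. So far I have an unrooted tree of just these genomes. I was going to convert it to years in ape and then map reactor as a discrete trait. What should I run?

Best answer: Change the dating step before mapping anything. Your inferred source depends on the root, and the transfer time depends on branch durations.

In ape you would normally run rtt and then node.dating. That selects a root by regression, with no allowance for ancestry shared among tips. A mistake there can reverse ancestor and descendant along the deepest branches, where your answer lies. Roughly a fifth or more of trees dated this way can fail diagnostics even when the clock holds, while jointly fitted ones rarely do. TreeTime's rooting has the same weakness.

Convert your branches to substitution counts and let BactDating infer root and dates together:

`bactdate(tree, dates, model="poisson", updateRoot=TRUE)`

You could equally use treedater or LSD with root search enabled. Run the predictive and residual checks in DiagnoDating, then map reactor onto a sample of posterior trees and see whether they agree about the source.

That failure rate is only a guide from idealised conditions and doesn't measure errors in transfer dates. Comparing both rootings will show how sensitive your conclusion is.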